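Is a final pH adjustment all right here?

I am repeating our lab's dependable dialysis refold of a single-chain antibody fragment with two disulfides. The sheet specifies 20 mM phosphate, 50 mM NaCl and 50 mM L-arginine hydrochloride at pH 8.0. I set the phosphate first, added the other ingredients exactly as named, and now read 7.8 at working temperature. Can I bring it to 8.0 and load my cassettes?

The natural move is to add a little NaOH until the meter shows 8.0, and here that is correct.

Adjusting an arginine refolding buffer deserves a second thought when the recipe uses the free base. That form pushes weak phosphate to around pH 10–10.5, and some of its protection against aggregation may depend on the rise. In that situation, you would compare unadjusted and adjusted portions before risking the batch.

Your sheet calls for the hydrochloride, which is also what you weighed. This salt produces no alkaline jump, as your reading of 7.8 confirms. Your lab's earlier refolds therefore had no hidden high pH for you to preserve. A small downward shift is ordinary when salts are added to phosphate.

Calibrate the electrode at the dialysis temperature, add dilute NaOH dropwise with stirring, and stop at 8.0. Then load the cassettes and follow your established schedule. Afterwards, spin out any precipitate, look for linked oligomers on a non-reducing gel, and confirm antigen binding as you normally would.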